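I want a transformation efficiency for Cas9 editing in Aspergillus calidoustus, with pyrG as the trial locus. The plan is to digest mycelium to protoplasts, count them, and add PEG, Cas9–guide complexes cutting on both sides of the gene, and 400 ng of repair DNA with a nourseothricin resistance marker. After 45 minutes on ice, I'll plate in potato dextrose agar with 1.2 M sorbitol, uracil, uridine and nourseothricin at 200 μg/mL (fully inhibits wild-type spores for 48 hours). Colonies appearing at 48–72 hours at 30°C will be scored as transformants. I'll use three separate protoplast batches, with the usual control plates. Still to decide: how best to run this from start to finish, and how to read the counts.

The selection was checked on spores for 48 hours, whereas I will score embedded protoplasts up to 72 hours, so untransformed survivors could appear late. To distort the efficiency, they would have to be a sizeable share of the colonies. Spontaneous resistance should be rare, and my usual no-DNA plates will measure any breakthrough in the same agar over the same period, so the plan stands.

I will digest young mycelium in osmotic buffer, then filter, wash gently and count the protoplasts. Each batch will be split into equal aliquots for the full reaction, repair DNA alone and no DNA, with dilutions on drug-free sorbitol agar to measure regeneration. After PEG treatment, I will embed them in agar cooled to about 45°C and count all plates at 48 and 72 hours.

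Efficiency is the colony count minus the no-DNA background, divided by 0.4 μg and also expressed per viable protoplast, with the mean and spread across three batches. Restreaking on nourseothricin will confirm stable transformants, and junction PCR with uracil/uridine dependence will give the fraction correctly edited.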